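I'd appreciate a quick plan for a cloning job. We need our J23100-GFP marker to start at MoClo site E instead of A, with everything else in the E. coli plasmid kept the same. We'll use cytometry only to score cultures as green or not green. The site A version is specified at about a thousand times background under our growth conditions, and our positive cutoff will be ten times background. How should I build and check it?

Go ahead with a standard assembly. The four-base scar before a promoter can change its output more than tenfold, and E is the weakest of the four common sites for J23100. When someone needs a particular expression level, that is a reason to screen random 36-base spacers. You only need a yes or no, and you have ample room. Even a twentyfold drop would leave about fifty times background, five times your cutoff.

Assemble the marker at E, transform your usual strain, and sequence the junction and insert in a couple of clones. Grow the verified clone under your scoring conditions, next to the site A version and cells without GFP. Use the nonfluorescent cells to define background, keep the instrument settings fixed, and confirm that the new plasmid clears your threshold. Expect it to look dimmer, which won't affect the calls.

Screening would become worthwhile if you later needed to hold brightness at a set level. For scoring green cultures, skip the spacer and use your planned cutoff.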